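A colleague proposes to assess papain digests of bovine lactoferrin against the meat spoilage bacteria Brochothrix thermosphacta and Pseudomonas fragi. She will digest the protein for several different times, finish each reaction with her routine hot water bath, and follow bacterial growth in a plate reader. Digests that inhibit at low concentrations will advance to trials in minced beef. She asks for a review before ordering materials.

Check the heating step first. Pepsin digests of this protein are about twentyfold weaker against at least one Latilactobacillus sakei strain when stopped by heat rather than at pH 8.0. Papain digests may or may not behave similarly.

Papain remains active at pH 8.0, so stop several independent digests with the inhibitor E-64 for this laboratory check. Heat half of each, match pH, salt and volume, and compare minimum inhibitory concentrations, including an enzyme, inhibitor and salt blank. Accept heating if active halves agree within twofold, and drop it if it quadruples the concentration needed.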